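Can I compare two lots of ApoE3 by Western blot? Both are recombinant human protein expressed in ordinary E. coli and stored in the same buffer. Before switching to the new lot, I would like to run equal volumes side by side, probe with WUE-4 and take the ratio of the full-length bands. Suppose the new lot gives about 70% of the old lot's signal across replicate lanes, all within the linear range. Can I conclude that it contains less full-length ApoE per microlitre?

Yes, you can read that ratio in the usual way.

There is a circumstance in which WUE-4 intensity misleads. ApoE3 from Huh-7.5 human hepatoma cells carries sialic acid on its glycans, and that sugar lowers the blot signal even after SDS-PAGE. When samples may differ in sialylation, a weaker band need not mean less protein, so they are all digested with neuraminidase before being compared.

What settles your case is the expression host. Ordinary E. coli does not sialylate recombinant ApoE, so neither lot has any sialic acid to suppress its signal. Neuraminidase would have nothing to remove, and adding it would tell you nothing about the difference between your tubes.

Keep the two lots on one membrane, subtract background consistently, and divide the mean signal of the new lot by that of the old one at equal loaded volume. With the reading you describe, treat the new lot as having roughly 70% as much full-length ApoE per microlitre, and adjust your working volumes accordingly.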